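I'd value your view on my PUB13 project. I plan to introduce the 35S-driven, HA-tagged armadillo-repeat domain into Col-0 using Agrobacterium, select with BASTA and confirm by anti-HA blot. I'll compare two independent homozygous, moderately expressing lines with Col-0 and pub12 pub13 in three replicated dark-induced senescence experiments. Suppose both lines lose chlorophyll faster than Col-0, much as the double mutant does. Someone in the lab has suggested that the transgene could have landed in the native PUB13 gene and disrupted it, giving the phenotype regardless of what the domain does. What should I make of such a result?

The insertion proposal can be sized directly. PUB13 occupies roughly 4 kb of a 135 Mb genome, and T-DNA integration is not guided appreciably by homology. The chance of a hit is therefore about 1 in 30,000 per insertion, or perhaps 1 in 10,000 per line allowing for multiple insertions. For two independent lines it is roughly 1 in 100 million. Even a tenfold local preference would leave it near one in a million. Disruption of some other senescence gene is more likely in any one line, but is still a poor explanation for two lines that agree.

A more credible alternative is that the 35S transcript silences native PUB13, and perhaps PUB12, through shared sequence. However, such silencing would normally also destroy the transgene's own message. Homozygous lines that still make moderate amounts of HA-tagged protein argue against silencing strong enough to mimic a double knockout. Measuring the native transcripts with primers outside the ARM region would check this cheaply.

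The result should therefore be read as showing that expression of the ARM domain accelerates dark-induced senescence. Its resemblance to pub12 pub13 supports a dominant-negative effect, in which the domain occupies binding partners but, lacking the U-box, cannot ubiquitinate them. Chlorophyll loss alone does not identify those partners or prove that mechanism. The two independent lines already answer the colleague's objection, and mapping the insertion sites is unnecessary for this conclusion.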